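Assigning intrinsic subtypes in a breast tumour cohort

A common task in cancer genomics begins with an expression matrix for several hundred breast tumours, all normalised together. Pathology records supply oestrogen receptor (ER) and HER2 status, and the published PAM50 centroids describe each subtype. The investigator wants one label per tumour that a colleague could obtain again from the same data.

The conventional procedure subtracts gene medians estimated from a random, 60% ER-positive subset. Even with hundreds in that subset, expect about one label in twenty to differ between draws, because many tumours fit two centroids almost equally. Treat these labels as provisional.

1. Centre log2 expression on medians from at least 50–100 tumours, and assign every tumour by its highest Spearman correlation.
2. Using the whole cohort, calculate each gene's mean uncentred log2 expression within each provisional subtype.
3. For K subtypes, set reference(g) = [mean(g,1) + … + mean(g,K)] / K. Leave out Normal-like if it is scarce.
4. Subtract this reference from the original log2 values and reassign.

Equal weighting is essential because it prevents common subtypes from dominating the baseline. Disagreement between runs typically falls to about one in a hundred.

Verify this from ten random starts, flagging tumours that switch or are nearly tied. The cohort must contain all major subtypes, and a repeatable label is not necessarily a biologically correct one.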